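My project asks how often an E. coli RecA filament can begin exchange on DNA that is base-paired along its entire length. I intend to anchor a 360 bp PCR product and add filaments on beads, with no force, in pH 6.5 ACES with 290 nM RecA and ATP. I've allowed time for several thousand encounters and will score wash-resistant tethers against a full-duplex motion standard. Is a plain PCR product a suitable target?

Yes, it is. When the aim is simply to collect exchange products, short blunt targets are a poor choice, giving about a third as many stable tethers as tailed ones at pH 6.5. Your question, however, is about initiation within intact duplex, and a single-stranded tail might let RecA bypass that very step. A low yield is part of your answer. Your buffer is workable, and you have already allowed for plenty of encounters. Keep the blunt target and report products per encounter as planned.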